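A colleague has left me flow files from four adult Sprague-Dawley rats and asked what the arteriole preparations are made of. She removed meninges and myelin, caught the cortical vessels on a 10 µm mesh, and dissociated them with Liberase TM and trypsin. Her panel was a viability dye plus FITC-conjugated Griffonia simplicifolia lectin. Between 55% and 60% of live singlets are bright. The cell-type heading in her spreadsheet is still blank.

I should head the column "Lectin-positive cells, presumptive vascular smooth muscle (%)" and arrange a CD31 co-stain. Writing "endothelial" would follow mouse brain convention, but after this digestion of rat arterioles the lectin picks out muscle, while CD31-positive endothelium stays negative. I would be naming the wrong cells and probably at least doubling the endothelial share.

This rests on little evidence, with mixed experience elsewhere, so I want to see it in our hands. On the next preparation I will combine lectin-FITC with anti-CD31-PE, adding anti-CD11b in its own channel for microglia and macrophages. Lectin and CD31 should mark distinct groups. If they overlap substantially, her lectin-only files cannot give a muscle count.

For muscle, I will divide lectin-positive events lacking both CD31 and CD11b by all live singlets and multiply by 100. CD31 will supply the endothelial number.

I will drop "presumptive" once quantitative RT-PCR of sorted cells shows higher Acta2 and Myh11, and depleted endothelial, myeloid, glial and neuronal markers, against whole cortex and the CD31/CD11b-positive fraction.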